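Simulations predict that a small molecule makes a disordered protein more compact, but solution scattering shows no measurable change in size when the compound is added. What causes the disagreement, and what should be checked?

Most often the simulation overstates the effect, or the two methods sample very different occupancies. One ligand in a typical box is at several millimolar, whereas the experiment may contain too little to populate a weak complex.

Check occupancy first, since it takes minutes. Estimate the bound fraction from the measured affinity and scale the predicted change accordingly. A 5% contraction at 20% occupancy gives only about 1%, which is usually within SAXS error. If that explains it, repeat nearer saturation, solubility permitting, and confirm binding by NMR.

Next, test the simulation. Check that the compaction was measured against a separate, matched apo run, because unbound frames from the ligand run can be more expanded than apo and suggest a contraction where there is none. It should survive independent repeats, and comparing all frames with apo gives the net effect at the simulated concentration. Many force fields also make disordered chains too compact or ligands too sticky. If the apo ensemble misses the apo scattering, try a99SB-disp or Amber ff03ws with its matching water.

Then compare like with like by calculating scattering curves with CRYSOL or WAXSiS, because hydration and bound ligand contribute to the measured size.

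Experimentally, slight aggregation or mismatched DMSO can hide a contraction. Look for a low-angle upturn, run a protein dilution series and use precisely matched buffer, or use SEC-SAXS with compound in the running buffer.

If a well-occupied, clean sample still shows nothing, trust the experiment and report an upper limit. Binding can alter local structure without changing overall size, which paramagnetic relaxation enhancement can help reveal. For a transiently helical protein, map simulated size against helicity too, since compact helical states may gain population while the mean size stays unchanged.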